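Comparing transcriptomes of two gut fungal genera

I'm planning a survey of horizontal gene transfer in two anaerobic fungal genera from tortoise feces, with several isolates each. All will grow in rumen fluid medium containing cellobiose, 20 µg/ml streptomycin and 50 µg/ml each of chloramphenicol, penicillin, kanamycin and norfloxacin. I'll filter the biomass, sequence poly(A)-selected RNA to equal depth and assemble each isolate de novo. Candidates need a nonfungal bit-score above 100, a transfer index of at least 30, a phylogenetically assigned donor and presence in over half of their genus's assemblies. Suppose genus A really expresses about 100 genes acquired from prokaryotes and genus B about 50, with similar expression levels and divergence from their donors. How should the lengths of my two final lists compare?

Each list will contain the true transfers that survive the filters plus any false positives. The most obvious source of false positives is prokaryotic RNA, because a bacterial or methanogen transcript would readily pass the bit-score, index and donor tests. Rumen fluid is shared by all cultures, so its contribution could also recur across assemblies, and filtration can retain microbes attached to the fungal biomass.

Several barriers make that contribution small. Rumen fluid is normally clarified and autoclaved, leaving little intact RNA. The five antibiotics suppress a broad range of bacteria, and although methanogens resist several of them, chloramphenicol inhibits these too. Filtration removes most free cells, and poly(A) selection strongly depletes the remaining prokaryotic messages. A surviving transcript must then assemble in over half of a genus's isolates. Pulling a twofold ratio down to 1.5 would take roughly 50 false entries in each list, which is improbable after these steps.

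The same treatments could also alter recovery of real fungal genes. Chloramphenicol and norfloxacin can affect mitochondrial translation or DNA maintenance, but anaerobic gut fungi have hydrogenosomes without genomes, so those targets are absent. Cellobiose may leave some acquired polysaccharide-degrading genes weakly induced, but the stated counts already concern expressed genes at similar levels. Poly(A) selection retains true transfers because they are transcribed and polyadenylated as fungal nuclear genes. With equal depth and similar divergence, losses during assembly and screening should be proportionally similar in the two genera.

Genus A's list should therefore be about twice as long as genus B's. Both will probably fall somewhat short of 100 and 50, as weakly expressed, patchily distributed or phylogenetically ambiguous genes drop out, but the roughly 2:1 ratio should survive.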